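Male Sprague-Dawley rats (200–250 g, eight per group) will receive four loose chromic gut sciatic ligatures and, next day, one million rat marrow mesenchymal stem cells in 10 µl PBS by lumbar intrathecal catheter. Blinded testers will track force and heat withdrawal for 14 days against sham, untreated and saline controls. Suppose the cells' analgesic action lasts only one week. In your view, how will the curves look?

I first wonder what the treated rats get, besides analgesia, that the saline rats don't. The catheter and injection volume should cancel, but the cell mass won't, and a weak hind limb could withdraw late and look pain-free. A million cells occupy only roughly 2–4 µl, though, dispersed in an ordinary intrathecal volume. To mimic relief, they would have to impair movement for days in much of the group, which I think unlikely at this dose.

I also wonder whether the effect could end before there is any hypersensitivity to relieve. Chromic gut constriction usually produces it by about day three and sustains it well beyond two weeks, so I have room to see both benefit and relapse.

I therefore expect sham thresholds and latencies to stay near baseline, perhaps after a brief postoperative dip. The untreated and saline curves should fall together over the first week and stay low. The cell-treated curves should lie above them, probably short of sham, from about days two or three to day eight. Because the ligatures are still driving the injury, both force threshold and heat latency should then fall, joining the injured controls by roughly days 10–14.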